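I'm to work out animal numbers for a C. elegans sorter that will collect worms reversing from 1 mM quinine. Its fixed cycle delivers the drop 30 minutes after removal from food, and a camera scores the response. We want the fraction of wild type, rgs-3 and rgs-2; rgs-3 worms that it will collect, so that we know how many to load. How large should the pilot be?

Scorer bias would be the obvious concern, but a camera makes the calls.

What gives me pause is judging unequally impaired strains at one moment, when a late responder passes for a nonresponder. That may well happen here: the single mutant is hypersensitive by 30 minutes off food, while the double needs about 45. To say what the mutations do to sensitivity, I'd need at least an hour's time course with wild type throughout.

But the error requires reading "not yet" as "never", and I'm only predicting what this machine collects. A worm that would reverse a quarter of an hour later still goes uncollected.

So I'll pilot at 30 minutes only. About 100 animals per strain, spread over three days, should give each fraction to roughly ten percentage points if the days agree.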